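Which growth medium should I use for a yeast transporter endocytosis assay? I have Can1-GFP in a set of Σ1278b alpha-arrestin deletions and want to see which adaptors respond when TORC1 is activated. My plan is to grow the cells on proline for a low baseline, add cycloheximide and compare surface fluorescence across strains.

**Best answer:** Grow them with 10 mM ammonium sulfate as the sole nitrogen source. On proline, limited evidence indicates that cycloheximide internalises Can1 without Art1 or Bul1/2, giving false negatives. You can check by running the triple mutant in both media. Cycloheximide stimulates TORC1 on ammonium too, so you need no low baseline.

Exclude arginine, lysine and histidine, which may introduce Art1 dependence. Treat with 50 µg/mL cycloheximide for three hours and compare membrane-to-interior fluorescence with untreated controls. Expect a Bul1/2 requirement. If you need proline, use ypt6Δ cells and make ammonium the stimulus.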